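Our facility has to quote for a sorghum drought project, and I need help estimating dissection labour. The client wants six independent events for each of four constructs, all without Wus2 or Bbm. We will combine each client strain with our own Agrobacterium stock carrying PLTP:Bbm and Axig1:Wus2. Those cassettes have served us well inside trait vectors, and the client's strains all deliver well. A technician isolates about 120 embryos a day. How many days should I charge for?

Budget first for a different morphogene vector, because with your present stock the yield could be zero however many days you charge for. Inside a trait vector, weak Axig1 expression only has to serve the cell that carries it. In your new arrangement, WUS protein has to reach nearby cells holding only the client's DNA. Choose a vector in which the strong PLTP promoter drives Wus2 as well as Bbm, and mix one part of that culture with nine parts of each client culture at equal density.

Then divide the events required by the rate of independent, morphogene-free events per embryo. At a provisional 10%, six events need 60 embryos, or 120 with a twofold margin. Four constructs come to 480 embryos, which is four days of dissection, plus controls. Charge also for PCR to remove escapes and morphogene carriers, and for junction analysis of plants sharing an embryo.

Make the quote conditional on a first batch. The promoter's role is not firmly proven, and these constructs or your genotype may yield less than the planning rate.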